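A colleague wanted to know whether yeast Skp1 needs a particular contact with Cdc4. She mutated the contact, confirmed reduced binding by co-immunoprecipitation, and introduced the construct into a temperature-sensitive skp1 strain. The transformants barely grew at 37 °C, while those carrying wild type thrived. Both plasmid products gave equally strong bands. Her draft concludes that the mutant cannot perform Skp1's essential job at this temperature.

**Review:** The conclusion is premature. Inactivated Skp1 may linger on Cdc4 and shut out a weak binder, however well that binder is expressed. She should shuffle the same plasmids into a deletion strain, verify by blot that resident Skp1 is absent, and compare both strains at 37 °C. Recovery would suggest competition, while continued failure would implicate the mutant. For proteins that assemble with themselves, successful rescue needs this test too, as resident subunits can conceal faults. Reports conflict, so only the comparison will show whether her strain misleads.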